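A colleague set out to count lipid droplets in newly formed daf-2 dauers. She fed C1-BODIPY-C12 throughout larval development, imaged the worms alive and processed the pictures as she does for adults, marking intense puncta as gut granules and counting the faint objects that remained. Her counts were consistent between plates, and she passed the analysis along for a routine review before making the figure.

The counts need to be redone, because the excluded objects were probably the droplets. Intense puncta are reasonably suspected to be gut granules in L4 larvae and adults. In daf-2 animals that have just entered dauer, however, the bright, round structures are mainly lipid droplets. Agreement between plates cannot expose this mistake, since every plate went through the same filter.

She should restore the excluded objects and test their identity in daf-2; glo-4 dauers, which lack gut granules. Both strains need the same dye from L1, the same microscope settings and, above all, the same age. An adult control would say nothing about these dauers.

If the mutant retains the bright pattern, granules are a minor contributor and she can recount with those objects included. A matching pattern with fixed Oil Red O would add positive support. If the mutant loses the bright structures, they were probably granules, and her droplet counts should come from fixed staining. The check is qualitative, so she should avoid quoting a percentage of objects that are droplets.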